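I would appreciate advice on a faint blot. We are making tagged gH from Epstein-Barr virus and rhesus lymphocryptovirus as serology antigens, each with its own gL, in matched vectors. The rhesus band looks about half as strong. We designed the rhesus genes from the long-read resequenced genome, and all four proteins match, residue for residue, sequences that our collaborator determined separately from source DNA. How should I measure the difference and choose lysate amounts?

The usual approach is to compare normalised band intensities and adjust the input, and its flaw is that it assumes the designed proteins are authentic. That can fail when a gene comes from one unconfirmed record. The original RefSeq rhesus gH contains what is probably an assembly error near residue 614. The frame survives, but a cysteine is lost and expression suffers severely, despite high identity and matched vectors.

You used the resequenced genome, however, and separate sequencing confirms every residue of all four proteins. That cause is excluded, so proceed with ordinary quantification.

1. Transfect both gH and gL pairs on three separate days, keeping cell number, DNA mass and plasmid ratio constant. Include an empty vector control and a transfection marker.
2. Harvest at the same interval, lyse in the same buffer and measure total protein with a compatible assay.
3. Run 20, 10, 5 and 2.5 micrograms of each lysate on one gel, so you can see where signal is proportional to input.
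4. After transfer, image a total protein stain. Probe for the shared tag and take an unsaturated exposure.
5. Subtract background and divide each band by its lane's total protein signal, using only lanes in the linear range.
6. Calculate the rhesus-to-Epstein-Barr ratio for each day, and report the mean and spread.
7. To match antigen amounts, divide the Epstein-Barr lysate amount by that ratio. A ratio of 0.5 calls for twice as much rhesus lysate. Balance total protein with empty vector lysate and confirm the match on another blot.

If you want to explain the gap, check the transfection marker, gL levels and the insoluble fraction. Should those be comparable, a real difference between the homologues in your cells is a reasonable reading, since correct sequences need not express equally.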